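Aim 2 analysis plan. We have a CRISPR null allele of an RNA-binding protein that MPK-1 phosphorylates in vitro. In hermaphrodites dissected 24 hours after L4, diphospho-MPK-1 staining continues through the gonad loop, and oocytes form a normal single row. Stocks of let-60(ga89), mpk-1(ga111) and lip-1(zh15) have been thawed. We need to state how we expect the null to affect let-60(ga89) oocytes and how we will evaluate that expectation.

Suppression is a serious possibility despite the added staining. The rskn-1 deletion looks similar, yet relieves activated Ras and intensifies weak mpk-1. A substrate might both deliver the signal and feed back negatively. That explanation is unproven, and one allele's behavior cannot supply our effect size.

We will first establish whether activation also begins prematurely in early pachytene, the change tied to small Ras oocytes. Gonads prelabeled by genotype will share a staining tube, slide and wild-type exposure setting. Midpachytene, loop and proximal oocytes will also be quantified separately.

Our conclusion will rest on oocyte areas in wild type, single mutants, and doubles with ga89 or ga111, each at 20 and 25 °C. If adding the null increases area in both backgrounds, the protein promotes this MPK-1 output. Decreases in both will support inhibition. We will check agreement with HTP-1 phosphorylation and the position of the last pachytene nuclei.

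The zh15 strain will carry no assumed direction, given conflicting reports. We will score its regional staining and oocytes, and test any defect against ga111.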